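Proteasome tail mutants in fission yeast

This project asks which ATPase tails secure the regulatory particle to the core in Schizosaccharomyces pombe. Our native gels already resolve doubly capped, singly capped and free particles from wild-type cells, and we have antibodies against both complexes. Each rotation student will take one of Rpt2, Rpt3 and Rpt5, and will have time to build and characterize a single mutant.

1. Locate the terminal HbYX motif and remove all three residues. This choice matters most. In budding yeast, trimming one residue uncovers the roles of Rpt3 and Rpt5 but misses the smaller role of Rpt2, so a negative result from that design settles nothing.
2. Confirm viability and 26S recovery. Full motif deletions leave workable amounts in budding yeast, but neither this nor the three-residue rule is established in S. pombe.
3. Make extracts with 1 mM ATP and 5 mM magnesium chloride. Reserve ATPγS for a protection control, since it masks dissociation.
4. Add Nas6 at 0, 0.1 and 1 µM, because loosened particles may stay together until this chaperone challenges them. Verify that our wild type withstands every dose, including any higher ones you try.
5. Blot for both complexes. Require a fall in doubly capped particles and a rise in free regulatory particle against the same strain without Nas6, since starting levels can differ.
6. Include a budding yeast Rpt5 tail mutant to show that the Nas6 is active. Even then, report resistance as inconclusive.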